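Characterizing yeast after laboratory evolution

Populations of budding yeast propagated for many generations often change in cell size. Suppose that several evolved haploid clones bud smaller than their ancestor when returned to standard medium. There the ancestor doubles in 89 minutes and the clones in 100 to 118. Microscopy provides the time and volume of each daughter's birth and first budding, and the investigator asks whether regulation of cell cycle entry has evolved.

Answer this with elapsed time. Within this growth range, birth size largely sets a daughter's typical wait, so slower clones bud smaller even with regulation intact.

Using daughters with at least 100 minutes of movie remaining, divide the overlap between clone and ancestor birth sizes (central 80% of each) into ten equal intervals. Average the clone-minus-ancestor differences in median G1 minutes. Only shifts exceeding ancestral replicate variation suggest altered regulation.

Evolved slowness is assumed to resemble nutritional slowness, so confirm that the ancestor's size-matched timing holds on correspondingly poorer carbon sources.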